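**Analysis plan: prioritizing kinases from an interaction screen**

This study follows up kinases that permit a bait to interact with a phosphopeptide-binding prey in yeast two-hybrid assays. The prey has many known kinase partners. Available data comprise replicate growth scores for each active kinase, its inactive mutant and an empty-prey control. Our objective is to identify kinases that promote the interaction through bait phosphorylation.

All reproducible, prey-dependent hits will be retained. Those whose inactive mutant supports growth will be coded "phosphorylation undetermined", because excluding them could remove enzymes whose bridging of the partners hides their catalytic contribution.

Classification will rest on mammalian cells expressing bait with active kinase, inactive kinase or vector, at comparable levels. The endpoints will be phosphoprotein stain normalized to total immunoprecipitated bait, and prey-bound bait normalized to input. Advancement will require active kinase to exceed both controls on both endpoints beyond replicate variability. Negative outcomes will be reported as "not detected".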